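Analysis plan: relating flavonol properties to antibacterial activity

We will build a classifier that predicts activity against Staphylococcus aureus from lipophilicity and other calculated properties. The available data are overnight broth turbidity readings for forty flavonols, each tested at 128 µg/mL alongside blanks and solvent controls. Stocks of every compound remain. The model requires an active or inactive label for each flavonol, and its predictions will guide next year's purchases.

Labeling will wait until each compound has been retested at 8, 16, 32, 64, 128, 256 and 512 µg/mL. We will read all wells and count reproducible inhibition anywhere as activity. Certain flavonols allow growth again at just two to four times their minimum inhibitory concentration (MIC), so coding existing failures as "MIC > 128" could teach the model that potent compounds are inactive. Others require higher doses or kill without regrowth. Because findings vary between laboratories, we will confirm reversals in our strain. "Inactive" will mean no inhibition throughout the tested range.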